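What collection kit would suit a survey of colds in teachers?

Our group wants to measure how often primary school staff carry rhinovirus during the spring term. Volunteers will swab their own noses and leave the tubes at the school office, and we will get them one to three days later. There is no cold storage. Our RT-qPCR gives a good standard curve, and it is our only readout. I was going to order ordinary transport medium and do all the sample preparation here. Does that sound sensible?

I would move one step forward and have proteinase K waiting in the tube when the swab goes in. Nasal secretions carry RNases, which your plan leaves working for days. The protease probably protects RNA by digesting them, and having it there lets you heat samples before removing any caps. You might expect dilute enzyme to spoil in an office, but it lasts a couple of weeks in water alone.

1. Combine 980 µL of nuclease-free water with 20 µL of 20 mg/mL proteinase K per tube. Do not substitute Hanks-based medium, where RNA can be lost even with the enzyme present.
2. Label the tubes to expire in two weeks.
3. Have volunteers put the swab directly into the liquid, close the cap and write down the date. Process it within three days.
4. Warm the closed tubes at 37°C for 30 minutes, then at 75°C for 30 minutes. Handle them as infectious until you have validated inactivation with your virus and equipment.
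5. Purify the RNA for the best detection. Unpurified liquid can make up about two-thirds of a reaction, provided the protease is fully inactivated, but expect signals two or three cycles later.

This approach rests on sparse SARS-CoV-2 data, and rhinovirus may behave differently, so check it before term starts. Let dilutions of stored and fresh enzyme digest BSA for an hour, and compare the loss of the 66 kDa band on a gel.

Next, add intact virus at two levels, one near your detection limit, to fresh and stored tubes, with and without pooled nasal fluid. The nasal fluid is essential because clean virus can conceal degradation. Extract after zero, one and three days at your warmest likely temperature, beside a commercial stabilizer reference. Each cycle of delay represents roughly a halving of RNA. Finish with paired volunteer swabs, and collect separately if you ever want culture or antigen results.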